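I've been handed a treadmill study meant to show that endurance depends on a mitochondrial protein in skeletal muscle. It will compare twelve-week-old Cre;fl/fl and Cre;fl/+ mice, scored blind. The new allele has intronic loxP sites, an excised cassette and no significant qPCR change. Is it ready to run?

Only one group has both copies engineered throughout the body. When preparation and treatment travel together, the treatment collects the credit for both. I remember that the sugar used to induce a rescuing gene in bacteria can restore a mutant's traits with no gene supplied.

My insertions could likewise act alone, perhaps weakening the heart, and I would blame skeletal muscle.

So it isn't ready. Even an allele built and checked like ours can be close to null without Cre, since a short amplicon doesn't demonstrate protein. I'll add Cre-negative fl/fl and wild-type runners, and measure the protein in muscle and heart. If those homozygotes are normal, a Cre-dependent deficit supports the claim. If they tire as quickly as the knockouts, locating the requirement will take a better allele or muscle-specific rescue.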